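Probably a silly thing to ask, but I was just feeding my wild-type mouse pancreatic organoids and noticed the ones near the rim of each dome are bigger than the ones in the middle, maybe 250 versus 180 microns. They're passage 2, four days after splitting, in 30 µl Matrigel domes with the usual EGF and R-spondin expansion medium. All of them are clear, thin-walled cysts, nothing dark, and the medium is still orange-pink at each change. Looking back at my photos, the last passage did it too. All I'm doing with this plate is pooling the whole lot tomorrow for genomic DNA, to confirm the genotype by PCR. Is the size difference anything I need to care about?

No, that's normal, and you can harvest tomorrow as planned. Organoids near the rim get better access to growth factors and nutrients, so they often grow larger. Clear, thin-walled cysts in orange-pink medium are healthy, and their size won't affect the genotype.

Pool them in ice-cold PBS, pipette to break up the Matrigel, spin at about 300 g for 5 minutes at 4°C, and wash once more before lysis. One well-grown dome usually gives plenty of DNA for PCR.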